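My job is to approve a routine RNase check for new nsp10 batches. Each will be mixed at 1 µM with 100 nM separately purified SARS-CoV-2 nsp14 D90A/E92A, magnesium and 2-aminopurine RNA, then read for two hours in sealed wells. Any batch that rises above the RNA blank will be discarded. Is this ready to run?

Evaporation is the obvious concern over two hours, but the wells are sealed. What bothers me is that the test blames every signal on an impurity, assuming that the intended ingredients can produce none. A damaged enzyme may still turn over, especially given its activator and plenty of time.

Here the activator is the very thing being tested. Clean nsp10 could stimulate the mutant and be thrown away for doing its job. That is only a possibility, since labs' results conflict without explanation: this mutant can give a slow, nsp10-dependent 2-aminopurine rise, while others find it silent by FRET or gel.

I won't approve it yet. I'll add nsp10 alone and mutant alone, at the concentrations used in the mixture, and cross-check that mixture on a gel. A comparable rise from either protein alone casts suspicion on that stock. A rise that needs both points to nsp14 activity, whether residual or from wild-type carryover, and is no reason by itself to discard the nsp10.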